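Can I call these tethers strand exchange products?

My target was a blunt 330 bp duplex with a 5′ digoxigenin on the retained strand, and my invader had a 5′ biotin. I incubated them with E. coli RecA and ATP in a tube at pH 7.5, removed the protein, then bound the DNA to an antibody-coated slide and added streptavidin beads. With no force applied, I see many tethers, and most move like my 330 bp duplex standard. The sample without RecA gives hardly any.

A hasty verdict would throw out good data on seeing a short blunt target, pH 7.5 and tethered beads together. That combination does fail when a bead-bound filament has to invade a duplex already fixed to the surface. For that experiment, you would leave 35–40 complementary bases single-stranded at both ends of the anchored strand.

Your exchange happened in the tube, however, where blunt DNA reacts. The protein was gone before anything touched the slide, so the beads simply report what had already formed. Keep your substrate and read the result in the normal way.

A specific tether needs digoxigenin and biotin on the same molecule, and those labels started on separate ones. Their joining depends on RecA, and the joined molecules move like full duplex, so yes, those are products. Discard stuck beads and those with lopsided motion, count the ones within your standard's range, and report the control over an equal area. Just avoid presenting that count as the percentage of targets converted, because unreacted targets carry no bead and go unseen.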